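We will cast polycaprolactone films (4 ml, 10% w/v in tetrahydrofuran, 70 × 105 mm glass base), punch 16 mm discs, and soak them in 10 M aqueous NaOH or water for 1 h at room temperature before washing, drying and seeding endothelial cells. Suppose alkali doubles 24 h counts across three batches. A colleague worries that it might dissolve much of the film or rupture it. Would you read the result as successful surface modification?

My first question is how much film there is to lose. Four millilitres at 10% gives 0.4 g of polymer over 73.5 cm², and at about 1.14 g/cm³ that makes a film roughly 50 µm thick. To lose even a fifth of it, the alkali would have to remove about 5 µm from each face within the hour.

Alkaline etching is a standard treatment for polyesters such as PET fibres and lactide or glycolide scaffolds. To stay a surface treatment, it relies on the polymer being insoluble and barely swollen in the bath, on hydroxide penetrating poorly, and on erosion being slow relative to the thickness. Thin, amorphous, glycolide-rich materials can fail those conditions in strong alkali. Does polycaprolactone meet them? It is hydrophobic and semicrystalline, takes up very little water, and has five methylenes between its ester groups, so it hydrolyses much more slowly than those materials. At room temperature it is also well below its melting point of about 60°C.

So although 10 M sounds severe, I expect attack to stay near the surface, with loss of roughly a micrometre or less and perhaps some pitting. Substantial dissolution would generally take many hours to days, or heating. Rupture would need an existing very thin patch or pinhole, and I would expect to notice a torn disc during washing. Weighing dried discs before and after treatment would be an easy way to reassure the colleague.

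Yes, I would read the doubled counts across three batches as successful surface modification, with the discs expected to remain intact. The likeliest explanation is that new carboxylate and hydroxyl groups, together with some roughening, improve wetting and the adsorption of adhesive proteins. At 24 h, I would describe the gain mainly as better endothelial attachment and early retention.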